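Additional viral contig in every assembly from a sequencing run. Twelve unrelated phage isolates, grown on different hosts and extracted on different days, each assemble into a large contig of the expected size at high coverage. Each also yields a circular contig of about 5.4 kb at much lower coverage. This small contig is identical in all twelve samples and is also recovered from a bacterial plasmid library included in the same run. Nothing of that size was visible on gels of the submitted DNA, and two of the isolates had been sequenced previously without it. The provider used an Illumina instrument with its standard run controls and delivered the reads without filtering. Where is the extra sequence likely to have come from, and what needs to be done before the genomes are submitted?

It is almost certainly PhiX174, the 5,386 base circular genome that Illumina runs use as a spike-in control. Some control reads get assigned to samples during demultiplexing, which explains its presence in unrelated libraries. The isolates don't need repurifying or resequencing.

1. Confirm the match by BLAST, allowing for a different start point and a few base differences.
2. Remove PhiX read pairs with BBDuk and its bundled PhiX reference (k=31, hdist=1), and trim adapters and poor-quality ends.
3. Reassemble, then check that the small contig is gone and each genome has even coverage and no PhiX sequence joined to it.
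4. Submit the cleaned assemblies and mention the filtering in the methods.

The plasmid library needs the same treatment, and the provider can be asked to filter future runs.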